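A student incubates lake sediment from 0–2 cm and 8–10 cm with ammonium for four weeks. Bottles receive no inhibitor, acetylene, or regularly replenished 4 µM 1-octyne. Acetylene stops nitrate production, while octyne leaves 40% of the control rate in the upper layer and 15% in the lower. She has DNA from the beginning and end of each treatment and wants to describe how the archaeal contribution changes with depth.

Nitrate made under octyne comes from archaea plus any bacteria that the inhibitor failed to stop. In sediment, bacteria may keep from roughly a tenth to over half of their activity, although that range rests on limited, model-based evidence.

**Question 1. Do archaea contribute more in the upper layer?**

She cannot tell yet. Without growth, and with archaea unaffected, the rate ratio equals a + f(1 − a), where a is the archaeal share and f is the surviving fraction of bacterial activity. Values of f of 0.40 and 0.15 would explain her profile with no archaeal contribution.

**Question 2. Which measurement would expose surviving bacterial activity?**

She should quantify bacterial amoA in her initial and final DNA. Rising counts in octyne bottles that produce nitrate indicate incomplete inhibition. Acetylene's success does not validate octyne.

**Question 3. How should she partition nitrification if those counts rise?**

She should fit a two-group growth model to nitrate and amoA from all treatments, estimating f separately for each layer. Integrating each group's uninhibited rate then gives its share.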